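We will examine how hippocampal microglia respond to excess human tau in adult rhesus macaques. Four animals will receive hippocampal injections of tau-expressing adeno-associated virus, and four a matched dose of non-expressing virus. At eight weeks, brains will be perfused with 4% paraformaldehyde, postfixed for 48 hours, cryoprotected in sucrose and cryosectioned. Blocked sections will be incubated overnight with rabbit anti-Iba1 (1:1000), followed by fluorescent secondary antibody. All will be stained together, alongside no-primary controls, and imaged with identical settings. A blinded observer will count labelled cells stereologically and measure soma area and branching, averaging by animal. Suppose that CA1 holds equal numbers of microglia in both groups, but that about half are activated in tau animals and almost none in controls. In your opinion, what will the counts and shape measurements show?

Iba1 is a cytoplasmic protein found in both resting and activated microglia. It fills the soma and processes, which makes it suitable for counting cells and tracing their shapes. Fixation for 48 hours, cryosectioning and overnight incubation at 1:1000 are all ordinary conditions for this stain.

Because resting cells are labelled too, one might worry that more staining could be mistaken for activation. That would matter if the study treated Iba1 positivity or brightness as its measure of activation, but it measures cell number and shape separately. Activated cells often contain more Iba1 and may look brighter, yet stereology counts each cell once whatever its size or brightness, and resting microglia stain well enough to be found. Labelling the resting cells is in fact what makes the shape comparison possible.

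Activation typically enlarges the soma and shortens, thickens and simplifies the processes. With about half the cells affected, sections from tau animals should contain a mixture of these forms and finely ramified cells, while control sections should be almost uniformly ramified. Averaging by animal will give a difference roughly half as large as that between an activated and a resting cell. For illustration, if activation doubled soma area, the mean would rise by about 50%.

The matched virus gives both groups the same injection injury and capsid exposure, and joint staining, identical imaging and blinded scoring keep the comparison fair. The animal is correctly used as the unit of analysis, with the precision depending on variation among the four in each group.

I expect the counts of Iba1-positive cells in CA1 to be about equal in the two groups, within sampling error. The tau animals should show a larger mean soma area and reduced branching, reflecting activation without an increase in microglial number.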